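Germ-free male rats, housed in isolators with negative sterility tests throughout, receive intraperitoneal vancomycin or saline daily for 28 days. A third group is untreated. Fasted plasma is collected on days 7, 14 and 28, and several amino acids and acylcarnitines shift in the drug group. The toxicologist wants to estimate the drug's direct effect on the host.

Start with what contributes to a measurement:

log level = baseline + day + animal + injection procedure + S + M + error.

Here S is the drug's action on the host, and M is its action through gut bacteria. Comparing drug with saline on matching days cancels baseline, day and procedure. Animal differences and error average to zero, leaving an expected contrast of S + M.

In conventional rats, M cannot be assumed to vanish. Repeatedly injected vancomycin may reach the intestine and can lower secondary bile acids and hippuric acid despite mainly renal clearance. These rats, however, are germ-free. Any drug entering the gut finds no bacteria to disturb, so M = 0 and the contrast estimates S.

The ordinary analysis therefore applies. Calculate log10(value / concurrent untreated median), fit treatment and day as fixed effects with a random effect for rat, and extract the vancomycin-minus-saline contrast, b. Report 10^b, with its confidence interval, as the fold change due to host effects, including any action on the kidney. No microbial correction is needed.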